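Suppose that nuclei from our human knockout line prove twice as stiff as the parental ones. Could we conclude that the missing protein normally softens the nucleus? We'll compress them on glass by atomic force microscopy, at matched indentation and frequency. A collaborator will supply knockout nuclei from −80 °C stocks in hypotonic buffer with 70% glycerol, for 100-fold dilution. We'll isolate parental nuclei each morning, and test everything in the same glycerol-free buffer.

Your samples will be matched during measurement, but only one will have been preserved beforehand. Identical surroundings don't necessarily erase different pasts, and anything left over from preservation becomes inseparable from the difference you meant to test.

In your design, genotype travels with freezing, and the leftover to watch is size. Across cell lines, smaller nuclei have a higher apparent modulus, going roughly as radius to the power −2.2. If that trend extends to storage shrinkage, which is an extrapolation, storage alone could double the modulus. You might assign the protein a mechanical role that it doesn't have.

Nuclei frozen in 70% glycerol can stay about 25% narrower and 33% lower once back in their original buffer, by an unknown mechanism. Absolute stiffness therefore needs comparing at the same storage history, even if the force curves look normal. Ask your collaborator to isolate, freeze and ship parental nuclei alongside the knockouts, and test both at the same delay after thawing. Keep a fresh parental control to see what storage contributes. Measure each nucleus's width and its height h, take R as half the width, and use the contact radius √(R(2R − h)) in a two-plate model with adhesion. Plot modulus against size, and base any claim about the protein on the two groups that were stored alike.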